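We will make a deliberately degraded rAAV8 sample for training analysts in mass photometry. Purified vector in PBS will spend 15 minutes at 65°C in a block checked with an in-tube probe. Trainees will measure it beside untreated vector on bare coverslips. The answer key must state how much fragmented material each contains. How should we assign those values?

Missing the target temperature would be the obvious fear, but the probe answers it. The subtler matter is that the treatment also changes how the specimen attaches to the measuring surface. Any false signal tied to attachment will then differ between the pair, and be missing from a blank.

Untreated rAAV8 repeatedly settles and lifts off, probably causing the broad counts seen below 2 MDa even without fragments. Heated capsids containing VP1/VP2 stay down and give fewer. A key based on these counts could label the intact sample as the degraded one.

Assign the values independently, since neither buffer nor untreated vector provides a subtractable baseline.

1. Measure both samples by sedimentation velocity at 230 and 260 nm, and base the key on material slower than capsids.
2. Test peaks near 0.7–1 MDa with nuclease, and list those that disappear as free DNA.
3. Have trainees plot signed histograms and compare both low-mass spreads with capsid unbinding.
4. Mark broad counts as background wherever sedimentation finds no smaller species.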